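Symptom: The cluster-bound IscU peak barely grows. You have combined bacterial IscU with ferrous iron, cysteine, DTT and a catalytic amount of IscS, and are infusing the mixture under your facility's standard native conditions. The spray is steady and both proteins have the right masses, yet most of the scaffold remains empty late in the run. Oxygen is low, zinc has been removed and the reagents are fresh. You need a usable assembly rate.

Check whether those standard conditions mean ammonium acetate, which sprays well but suppresses this reaction. If so, remake the samples in degassed 200 mM ammonium formate, pH 8.0. Resist adding extra IscS, which piles up +32 Da sulfur adducts.

Expect only partial recovery, as formate is somewhat inhibitory too. To size the shortfall, record anaerobic absorbance at 456 nm in the new buffer and in 50 mM Tris, 150 mM NaCl, pH 8.0, then take the ratio of initial slopes. Accept an MS rate once it tracks the formate absorbance curve, and quote the buffer with it.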